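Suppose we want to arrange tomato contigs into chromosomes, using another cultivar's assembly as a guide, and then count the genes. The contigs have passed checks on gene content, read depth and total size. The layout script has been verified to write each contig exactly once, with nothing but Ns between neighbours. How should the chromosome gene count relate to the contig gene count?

Start from where the output bases come from. Let contig i have length L(i) and be written n(i) times. If I bases are imported from the guide and gaps take up G bases, then:

Output length = Σ n(i)L(i) + I + G.

Gaps hold no genes. An extra gene copy therefore requires either some n(i) above one or I above zero.

Extra copies do arise in some pipelines. In one weevil species, running SSPACE-LongRead on clean contigs with a pooled Supernova megabubbles guide leaves most of the normally single-copy BUSCO genes falsely duplicated. Clean contigs alone are therefore no guarantee.

This script, however, writes every contig once and adds only Ns. Every n(i) equals one and I equals zero, which gives:

Output length = Σ L(i) + G.

The guide affects order and orientation, but it contributes no sequence, however redundant it is. The two gene counts should be close, with small changes where joins reunite gene fragments or alter predictions. Build the chromosomes as planned and count the genes in the usual way.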